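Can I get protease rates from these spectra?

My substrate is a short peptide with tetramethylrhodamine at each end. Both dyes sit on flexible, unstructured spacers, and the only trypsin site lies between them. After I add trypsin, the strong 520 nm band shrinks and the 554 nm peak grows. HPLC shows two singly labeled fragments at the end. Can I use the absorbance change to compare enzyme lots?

Best answer: Yes. The 520 nm band reports stacked dye pairs, and its loss here reports cleavage.

That reading becomes unreliable when short tethers hold dyes in a rigid protein bundle, because loosening the structure may help them align even as their attachment points separate. Your flexible spacers already let the dyes stack, and cutting sends them off on different molecules. There is no need for a separate proximity measurement.

Record spectra of intact and completely digested substrate at the same concentration, in your assay buffer. Then follow 554 nm and calculate the fraction cleaved as f = (A − Aintact)/(Adigested − Aintact). Use this single wavelength for kinetics, since absorbance is linear in the amount converted, whereas a ratio of two peaks generally is not.

Multiply the initial slope of f, over roughly the first tenth of the reaction, by the starting substrate concentration to get the rate. Keep absorbance below about 1, include a blank without enzyme, and compare lots at matching temperature, substrate concentration and enzyme concentration.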